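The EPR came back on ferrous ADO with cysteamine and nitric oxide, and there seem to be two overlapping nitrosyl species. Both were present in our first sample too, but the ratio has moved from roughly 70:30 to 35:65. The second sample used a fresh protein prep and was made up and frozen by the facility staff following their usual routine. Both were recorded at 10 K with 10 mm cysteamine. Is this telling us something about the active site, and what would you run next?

At least one species may well be a real active-site form, but I would put the change in ratio down to sample preparation for now. Both the protein and the handling changed, so get the facility's exact routine.

My first suspect is glycerol, which facilities often add before freezing. In mouse ADO at least, concentrated glycerol appears to favor cysteamine binding through both thiolate and amine, increasing that form's nitrosyl signal. Find out the final percentage in both samples, though a few percent would do little. Tris and sodium phosphate also change pH substantially on cooling or freezing. Next is NO delivery, since dose, incubation time and stray oxygen affect both the nitrosyl species formed and how much reduced cysteamine remains. Third is the new prep, which could carry more adventitious iron and need desalting.

Before using more protein, check where the signals lie. Components near g = 4 indicate S = 3/2 mononitrosyls, such as substrate-free enzyme. The bidentate cysteamine complex is S = 1/2, near g = 2 with a nitrogen triplet, and should be stronger in the sample with more glycerol. An overlapping signal near g = 2.03 suggests a dinitrosyl iron complex, which forms readily from free iron, thiol and excess NO, and calls for less NO and a shorter incubation. Rerun both existing tubes at the same nonsaturating power, since matching temperature alone doesn't make the ratios comparable, and quantify by simulation against a spin standard.

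Then split the new prep and make one sample your way and one the facility's way, on the same day with the same fresh cysteamine. If glycerol differed, make a third your way with their percentage. If your method restores 70:30, handling is responsible, and the third sample shows whether glycerol alone explains it. If all give 35:65, suspect the protein or the original cysteamine stock, and compare iron content and activity with any remaining old prep. Include enzyme plus NO without cysteamine, and a protein-free sample containing iron, cysteamine and NO.

Once the ratio is reproducible, try 0, 1, 10 and 50 mM cysteamine at fixed glycerol, pH, NO dose and freezing time. One species growing at the other's expense supports a binding equilibrium, while a mixture persisting at saturation suggests two bound forms only if neither appears in the protein-free control. If the signals remain ambiguous, Mössbauer on iron-57 enriched enzyme will also account for the EPR-silent iron.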